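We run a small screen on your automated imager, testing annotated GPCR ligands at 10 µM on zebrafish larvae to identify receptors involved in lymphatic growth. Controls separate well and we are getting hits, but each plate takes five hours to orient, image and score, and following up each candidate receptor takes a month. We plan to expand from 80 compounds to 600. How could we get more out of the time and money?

I'd put the first effort into choosing which hits deserve a month, since follow-up will cost far more than imaging. Build the 600 so that each receptor has two or three structurally unrelated ligands, ideally with both agonists and antagonists. At 10 µM, many ligands hit other targets, and mammalian annotations don't always hold in fish, so agreement between compounds is your best early evidence.

Retest hits from fresh powder over four or five doses, and discard those that only work alongside edema, poor circulation or developmental delay. Check public single-cell data for receptor expression in or near lymphatics. Then test the survivors in parallel as F0 crispants, using three guides per gene and covering paralogs. That takes a week or two per batch once guides arrive, and you can reserve the full workup for receptors that pass. For S1P antagonist hits, choose genes by checking which zebrafish receptors' overexpression phenotypes the drug rescues, since the subtype can differ: TY52156, annotated for S1PR3, appears to block S1pr1 instead.

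For the plates, time each step once. If orientation dominates, use agarose wells cast from a printed mold, or commercial alignment plates. Image one fixed trunk region with the fewest slices that resolve it, and score one measure, such as the fraction of segments with thoracic duct. Automated scoring is worthwhile if it matches your existing manual calls.

Before scaling, rerun a plate of known hits and negatives with the faster workflow to check that separation holds. I'd avoid pooling compounds, because bioactive libraries bring frequent toxicity and interactions.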